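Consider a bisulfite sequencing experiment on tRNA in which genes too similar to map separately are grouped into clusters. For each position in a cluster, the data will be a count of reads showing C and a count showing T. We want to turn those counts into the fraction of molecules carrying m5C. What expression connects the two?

Begin with the molecules. Let f be the share of transcripts encoding C at the position, and let the remainder encode U.

Bisulfite makes ordinary cytosine read as T. If a fraction m of the C members resists conversion, they contribute f·m to the C reads.

U members should read as T, but suppose they read as C at a rate e. They then contribute (1−f)·e. This route matters in zebrafish TGIRT libraries, where misincorporation around position 20 survives AlkB, probably because of modified uridine. It is the suspected source of retention at Met-CAT position 20.

Adding the contributions and ignoring other miscalls gives:

R = C/(C+T) ≈ f·m + (1−f)·e

The usual dilution correction divides by f:

R/f ≈ m + (1−f)·e/f

This recovers m only when e is negligible. For illustration, set f = 0.25, e = 0.2 and m = 0. Retention is 15%, and the correction turns it into 60% with no methylation present. Pooled retention alone cannot separate m from e, so the method must be as follows.

1. List the base each expressed member encodes. If all encode C, the second term vanishes, and you can score normally while watching for incomplete stem conversion and over-trimmed 5′ Ts.
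2. Wherever C and U are mixed, withhold the call and the correction. This is cheap enough to do in untested systems too.
3. Obtain controls from the same RNA, for example untreated and AlkB-only libraries, since e cannot be borrowed across samples or clusters.
4. Try grouping reads by differences that survive conversion, excluding the queried base and other C/T differences. Count Cs in each group, and allow division by f only if U members read almost entirely as T.
5. Report an artefact if U members read as C without bisulfite and alone show C after it. If C members retain C while neighbours convert, check for leftover m3C and validate independently. If the groups are inseparable, report unresolved C retention.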